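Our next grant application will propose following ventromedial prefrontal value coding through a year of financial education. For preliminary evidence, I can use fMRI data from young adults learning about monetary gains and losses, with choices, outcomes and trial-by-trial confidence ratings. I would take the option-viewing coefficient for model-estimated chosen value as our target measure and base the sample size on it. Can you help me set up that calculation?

First establish which coefficient you should power for. In young adults doing rated gain and loss tasks, confidence predicts this region's activity better than chosen value, whose average effect is no longer clear once both are included. You could otherwise spend a year following a signal you cannot attribute to value.

Fit both together, z-scored within participant and run, with orthogonalisation off. If value survives, base your calculation on its joint-model coefficient. If it doesn't, value coding remains possible, but rewrite the aim around learning-related activity and measure both variables throughout.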